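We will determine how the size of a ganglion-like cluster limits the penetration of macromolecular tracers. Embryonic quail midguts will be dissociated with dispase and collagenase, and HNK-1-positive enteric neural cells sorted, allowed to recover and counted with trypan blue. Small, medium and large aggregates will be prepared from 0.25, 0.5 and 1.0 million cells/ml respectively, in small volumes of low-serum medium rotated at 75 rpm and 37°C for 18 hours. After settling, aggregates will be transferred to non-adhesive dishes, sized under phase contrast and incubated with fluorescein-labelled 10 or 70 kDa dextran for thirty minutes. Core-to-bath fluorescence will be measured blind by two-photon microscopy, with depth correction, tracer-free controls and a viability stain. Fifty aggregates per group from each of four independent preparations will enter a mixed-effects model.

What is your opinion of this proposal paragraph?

Everything here depends on obtaining aggregates of different sizes, so let's follow the cells towards that point. Dispase and collagenase can damage adhesion proteins, and the HNK-1 antibody binds a carbohydrate involved in adhesion. Recovery and eighteen hours of culture should allow considerable surface renewal, however, and all groups share that treatment. At the imaging end, scattering could make large cores look falsely dim, while dead cells could admit dextran. Depth correction and the viability stain address those risks, and thirty minutes limits uptake into acidic compartments that dim fluorescein.

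Now consider the rotation. It brings cells together, but it also shears off loosely attached ones. Raising the concentration increases collisions, whereas final size depends heavily on the balance between adhesion and shear, and every group has the same cells at 75 rpm.

These particular cells give us further reason for doubt. HNK-1 sorting collects both neurons and neural crest progenitors, which differ in adhesiveness. If the stickier neurons gather inside and leave a less adhesive outer layer, each cluster becomes reluctant to recruit cells or fuse. That would suit a tissue that naturally forms many small ganglia. By eighteen hours, higher concentrations may simply give us more aggregates of much the same size. Even if aggregate number stayed fixed, four times the cells would increase diameter only roughly 1.6-fold.

Phase-contrast sizing would reveal the overlap, but could not supply the missing range. We might then find similar penetration across groups and wrongly conclude that size matters little.

I would revise the paragraph, because I think there is a substantial risk that concentration will not produce three size classes. First, we should set size by seeding defined cell numbers, spanning roughly thirtyfold, into non-adhesive microwells. Second, we should confirm in a pilot that they form single compact clusters with distinct diameters. I am fairly confident about the weakness, though less sure how large these cells will let a cluster become.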